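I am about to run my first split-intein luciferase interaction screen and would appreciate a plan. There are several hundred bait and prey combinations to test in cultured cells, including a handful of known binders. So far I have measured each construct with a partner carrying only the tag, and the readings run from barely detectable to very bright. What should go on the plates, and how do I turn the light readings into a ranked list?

Light appears when the two intein halves meet and splice luciferase together. Binding encourages this, but chance encounters do it too, so abundant proteins glow even without interacting. Mass action suggests dividing the pair signal, S, by the product of the bait and prey tag-only signals, B × P. Yet background can rise much less than proportionally with that product. Division then swaps a bias toward abundant proteins for a bias toward scarce ones, and the ranking barely improves. You need to measure how your own background rises.

1. Set aside wells for dozens of presumed non-interacting pairs, aiming for about 80. This is the most important design choice. Reshuffle your constructs into implausible combinations covering the candidates' full range of B × P, and bring in unrelated proteins if yours share a pathway.
2. Read these negatives, the candidates, the known binders and every tag-only control in one experiment.
3. Fit log S = α + β·log(B × P) in base ten, using negatives only. Including candidates could pull the line up toward real interactions.
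4. Sort pairs by log S − α − β·log(B × P), highest first. Zero is expected background, and one is ten times that.
5. Call hits above the negatives' 95th percentile, which gives roughly 95% specificity.
6. Plot negative scores against log(B × P) and look for a narrow band without curvature. Fitting forces that band to be level, so also refit with some negatives withheld and inspect those. Flag candidates beyond the range covered.
7. Use the known binders and negatives to compare raw, divided and fitted scores by ROC area and sensitivity at high specificity. If β is near one, expect division to do about equally well.

A strict cutoff may miss around half of real interactions, so retest important low scorers with the tags in other orientations.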